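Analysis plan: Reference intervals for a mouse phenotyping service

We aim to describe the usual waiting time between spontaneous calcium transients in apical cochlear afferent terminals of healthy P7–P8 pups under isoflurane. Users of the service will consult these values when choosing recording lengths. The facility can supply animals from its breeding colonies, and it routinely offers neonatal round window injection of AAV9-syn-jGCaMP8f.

Eligibility will depend on labelling. The facility's injection gives approximately 90% fewer detected transients than transgenic GCaMP6, which would greatly lengthen the measured intervals. That percentage rests on an inexact comparison between lines, so we will not use it to convert viral counts. Injected animals will be reserved for testing near-complete silencing against controls injected the same way. We will measure times between successive detected events in each terminal, summarise them by pup, and report terminals with fewer than two events separately. Only Snap25-GCaMP6s recordings will enter the reference set.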